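Parasitologists might reasonably expect two probes that pass their controls to count two malaria species equally well. But such probes can still leave parasites unstained, possibly because folding hides the target RNA, so the more visible species appears to dominate. Proportions are trustworthy only when all members are recognised alike.

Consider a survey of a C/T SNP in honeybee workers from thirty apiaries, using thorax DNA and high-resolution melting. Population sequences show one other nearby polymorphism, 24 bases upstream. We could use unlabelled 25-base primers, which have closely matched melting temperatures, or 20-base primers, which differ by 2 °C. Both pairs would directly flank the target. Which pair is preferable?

The longer forward primer would meet two versions of its site, since the polymorphism falls just inside its 5' end. A worker's chromosomes then resemble the two parasites: the better-recognised one may dominate, and heterozygotes would be lost from the tally.

Limited evidence from plants suggests that even a mismatch at a primer's 5' end can bend a heterozygote's curve toward the homozygote of the matching allele, probably through unequal early copying. In bees this is a suspicion, but a cheap one to act on. Choose the shorter pair and try it on about 24 workers from different apiaries, watching for a second heterozygote shape. Repeat unusual samples, then sequence about 500 bp around the target from every curve group, including homozygotes. If either primer site varies, replace the assay.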